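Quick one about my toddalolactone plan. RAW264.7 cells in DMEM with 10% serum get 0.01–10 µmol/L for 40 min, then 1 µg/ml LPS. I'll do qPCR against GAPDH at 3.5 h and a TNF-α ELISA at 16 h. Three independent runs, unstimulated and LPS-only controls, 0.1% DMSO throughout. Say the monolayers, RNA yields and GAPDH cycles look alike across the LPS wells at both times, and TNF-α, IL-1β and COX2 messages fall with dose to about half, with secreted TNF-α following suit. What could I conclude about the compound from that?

The qPCR responds to each transcript's abundance relative to GAPDH, and the ELISA to the total TNF-α accumulated in the medium. Both could fall without any anti-inflammatory action if toddalolactone damaged the cells. Halving secretion through cell loss, however, would mean losing roughly half the producing cells, which should show as thinner monolayers and lower RNA yields by 16 h. Neither is seen, and cell loss alone would not halve a GAPDH-normalised message. Slight injury remains possible, but is unlikely to explain an effect this large.

A general slowing of transcription could also lower newly induced messages while sparing the long-lived GAPDH pool at 3.5 h. If strong and sustained, though, it should affect growth or RNA yield by 16 h in cells that divide this quickly. It therefore limits claims of selectivity more than it threatens the result. An inactive compound would leave all readouts at the LPS-only level, since DMSO is matched, and interference with the ELISA could not lower the transcripts.

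The supported conclusion is that toddalolactone pretreatment dose-dependently dampens the LPS response in RAW264.7 cells, roughly halving TNF-α, IL-1β and COX2 messages and reducing TNF-α secretion, without overt toxicity at up to 10 µmol/L. This is anti-inflammatory activity in vitro, probably arising at least partly at or before mRNA accumulation. It does not yet identify a target or pathway, or show that the compound works once inflammation has begun.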